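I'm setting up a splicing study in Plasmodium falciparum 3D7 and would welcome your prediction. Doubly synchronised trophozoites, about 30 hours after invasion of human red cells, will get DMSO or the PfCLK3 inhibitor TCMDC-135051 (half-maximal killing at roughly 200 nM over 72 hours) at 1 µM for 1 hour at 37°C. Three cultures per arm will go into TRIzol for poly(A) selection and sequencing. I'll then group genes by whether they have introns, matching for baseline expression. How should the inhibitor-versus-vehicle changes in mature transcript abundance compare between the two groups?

PfCLK3 supports spliceosome function, so inhibiting it should reduce production of mature RNA from genes with introns, while intronless genes have no direct need for that step. Roughly half of the parasite's genes fall into each group. If the experiment misleadingly showed no difference despite good replicates and vehicle controls, there would be two main places to look.

The first is the exposure. A 72-hour killing value does not guarantee inhibition within an hour, and existing mRNA must decay before lost production becomes visible. Erasing the contrast would require very slow drug action or half-lives of many hours across most transcripts. However, this is a cell-permeable kinase inhibitor at five times its half-maximal killing concentration, and trophozoites are transcribing actively, with many half-lives on the scale of minutes to tens of minutes. As a rough illustration, a complete block would reduce a transcript with a 30-minute half-life to a quarter within the hour. Stable transcripts will respond less, which should weaken the contrast without abolishing it.

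The second is counting. Unspliced RNA can be polyadenylated, so poly(A) selection followed by gene-level counting could score it as mature, and the controls would not reveal this. To hide the effect, retained-intron RNA would have to replace the lost mRNA almost molecule for molecule across most genes. Partial masking is plausible, but complete masking is unlikely because such RNA is often poorly processed or degraded. Spliced-junction and exon–intron reads in the same data can distinguish the two forms.

Mature transcripts from intron-containing genes should therefore fall more than those from expression-matched intronless genes, and should dominate the downregulated set, with the largest losses among short-lived or actively induced transcripts. Intronless genes should change much less, although some will respond indirectly. Normalising to total reads may make them appear slightly raised, so the result is best reported as the relative shift between groups.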